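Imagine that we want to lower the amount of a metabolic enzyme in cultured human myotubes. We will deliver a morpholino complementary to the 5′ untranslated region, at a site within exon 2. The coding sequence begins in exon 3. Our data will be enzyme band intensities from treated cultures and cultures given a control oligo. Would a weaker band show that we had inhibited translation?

A protein band is the end product of transcription, splicing, translation and turnover, and a change in any of them can weaken it. Our morpholino can meet its target in the nucleus, before a ribosome ever does. In human muscle cells, binding wholly within an internal exon can cause that exon to be skipped. An untranslated exon has to be spliced too, so it deserves the same attention.

We therefore lay the target on the genomic sequence and put RT-PCR primers in exons 1 and 3. Skipping gives a shorter product. Retention gives a longer one, although a long intron calls for an intronic primer. We use the same dose as for the blot, digest DNA with DNase, and run a tube lacking reverse transcriptase. Any unusual product must be enriched over the control cultures, and we sequence it. Because faulty transcripts may be degraded, we also measure the normal product against a reference transcript.

If nothing changes, a large splicing effect there is unlikely, and we proceed to specificity controls. If an abnormal product accumulates, we report a splice blocker that may inhibit translation as well.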